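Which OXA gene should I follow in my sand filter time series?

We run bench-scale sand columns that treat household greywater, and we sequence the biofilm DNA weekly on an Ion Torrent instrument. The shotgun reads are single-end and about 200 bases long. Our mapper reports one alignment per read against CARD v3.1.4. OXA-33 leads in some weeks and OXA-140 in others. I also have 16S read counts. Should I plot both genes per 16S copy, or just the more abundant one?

Start by aligning those two database entries against the rest of the OXA-1 family, noting where each begins and ends. In your release, both are shortened versions of the 831 bp OXA-4 sequence, with OXA-33 covering 768 bp and OXA-140 covering 705 bp. Your mapper is choosing among equally good targets, which happens with short reads from any instrument. Two curves would suggest two genes, and either curve alone would understate the total.

Pool them with OXA-4 as your candidate, even if few reads landed on that entry. Do not rename them OXA-1 just because the family bears that name. Whenever a short entry fits within several alleles, all of those remain candidates.

Then test the assignment.

1. Remap with all tied best alignments reported, and work out what share of the reads is ambiguous. Only reads crossing a distinguishing site can separate alleles.
2. Assemble each week's sample, call genes, and compare them with complete references. Check how much of each reference is covered and what ranks next, because the short entries can match perfectly too. Accept OXA-4 only if the whole gene singles it out, as the database overlap cannot prove what lives in your columns.
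3. Align the reads back at the nucleotide level. Look for uniform depth and consistent distinguishing bases. A well-supported minority variant deserves its own curve.
4. Use each read once to calculate (gene reads / full gene length) / (16S reads / 16S length), and plot that value.
5. Compare per-base depth for the gene and its contig. Matching depths support that context, excess gene depth suggests additional locations, and excess contig depth suggests copies without the gene. Neighboring genes only hint at the host.

In the caption, give the family, the allele you could support and the two labels you pooled.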